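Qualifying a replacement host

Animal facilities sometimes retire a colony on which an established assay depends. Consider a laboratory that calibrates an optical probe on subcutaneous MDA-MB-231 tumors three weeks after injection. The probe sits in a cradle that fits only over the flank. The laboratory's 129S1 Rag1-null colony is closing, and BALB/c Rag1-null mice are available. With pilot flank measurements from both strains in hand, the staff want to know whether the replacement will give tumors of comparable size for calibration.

Begin by establishing where the answer must hold. Implantation site can determine whether a host effect is visible. For this line, strain differences can appear in the flank yet go undetected in the mammary fat pad, while limited evidence suggests the reverse for loss of one stromal gene. A general claim about host effects therefore requires both sites, as does advice about a site not yet tested.

Here the cradle restricts all use to the flank. Growth in the fat pad has no bearing on the decision, and an ordinary comparison at one site is correct.

1. Define the range of volume ratios that calibration can tolerate before collecting further data.
2. Use the pilot variance in log volume to choose group sizes capable of giving a confidence interval narrow enough to fit within that range.
3. Match the strains for sex and age, and inject them in random order from one cell preparation. Use the assay's established dose. A usual starting dose is 2.5 million cells in 100 µL of phosphate-buffered saline.
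4. Measure regularly through day 21, calculating volume as length × width²/2. Follow humane endpoints, and watch for ulceration and necrosis, which develop above roughly 500 mm³.
5. Model log volume against strain, time and their interaction. Include mouse as a random effect, because repeated readings from one animal are correlated.
6. Exponentiate the day 21 strain contrast and its confidence limits to obtain a volume ratio and interval.
7. Accept the replacement if the entire interval falls within the chosen range. Reject it if the interval lies wholly outside, and regard partial overlap as inconclusive.

A successful comparison establishes that the hosts are interchangeable for flank tumor size at this dose and time. That is what the laboratory asked, so no fat pad groups are needed.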